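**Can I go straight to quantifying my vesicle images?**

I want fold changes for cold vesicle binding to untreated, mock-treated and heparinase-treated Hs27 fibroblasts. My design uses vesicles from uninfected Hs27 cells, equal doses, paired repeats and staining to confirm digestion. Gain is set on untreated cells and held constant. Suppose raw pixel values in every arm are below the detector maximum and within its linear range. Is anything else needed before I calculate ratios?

**Best answer:** Pixel values come from light emitted by bound vesicles, and they track that light proportionally while the detector stays in its linear range. At saturation, extra light no longer adds signal.

That becomes a problem when gain puts untreated cells near the ceiling and another arm turns out brighter. It is a real risk with uninfected Hs27 vesicles on Hs27 cells at 4°C. Enzymatic removal of heparan sulfate from either side lifts binding some 2- to 2.5-fold, even though the preparations bind heparin and it partly inhibits their attachment. Hence the value of allowing for a several-fold increase.

In your case, however, every arm is unsaturated and linear, including heparinase. Nothing was clipped, so reimaging at lower gain would recover nothing.

Subtract background, calculate fluorescence per cell, and divide each digested value by its paired mock value. The effect of digestion is mixed across labs, so use those ratios to check its direction and size in your hands. Go ahead and quantify the images as they are.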